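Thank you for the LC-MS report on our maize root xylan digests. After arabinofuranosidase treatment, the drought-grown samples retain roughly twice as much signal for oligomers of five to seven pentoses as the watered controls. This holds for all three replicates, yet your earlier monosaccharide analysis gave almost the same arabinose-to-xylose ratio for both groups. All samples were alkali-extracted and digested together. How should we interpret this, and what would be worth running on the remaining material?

The likeliest interpretation is that drought changed how the side chains are arranged. The arabinose-to-xylose ratio is an average, whereas digestion depends on local structure, so a minor resistant motif could double with little effect on it. Candidates are doubly substituted xylose, clustered substituents and arabinose capped with another pentose. Clustering matters particularly if your enzyme was a GH62, which can leave arabinose whose neighbouring xylose carries arabinose or glucuronic acid. Ferulate and acetyl esters should not survive your extraction.

First, compare the profiles before arabinofuranosidase treatment and normalise to xylan input, since more xylan in the drought digests would also raise the signal. Redigest an aliquot with fresh enzyme and a spiked control substrate to confirm that the reaction finished.

If the difference holds, I would treat aliquots overnight with a GH43 specific for doubly substituted xylose, with and without the original arabinofuranosidase. Loss of the excess peaks would point to double substitution. Also digest separate aliquots with GH62 and GH51, where loss with GH51 only suggests clustering. Not every pair differs this way, so check yours on known isolated and adjacent substitutions. Run methylation linkage analysis alongside: more 2,3,4-linked xylose supports double substitution, more 2-linked arabinose suggests capped side chains, and unchanged linkages favour altered spacing. Surviving peaks merit MS/MS after permethylation, because intact mass cannot separate arabinose from xylose.

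If material is scarce, prioritise the enzyme tests and keep the replicates separate. For now, you can report roughly twice the signal from oligomers remaining after treatment, at a similar overall sugar ratio.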